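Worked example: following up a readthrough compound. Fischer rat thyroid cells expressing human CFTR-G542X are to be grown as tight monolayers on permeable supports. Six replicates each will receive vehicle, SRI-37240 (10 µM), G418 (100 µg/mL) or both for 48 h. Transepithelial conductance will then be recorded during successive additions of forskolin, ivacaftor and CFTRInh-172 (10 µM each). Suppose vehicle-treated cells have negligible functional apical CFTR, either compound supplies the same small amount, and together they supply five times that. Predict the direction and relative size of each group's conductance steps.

Let's draw the monolayer as two parallel routes, one through the junctions and one through the cells. Two days of treatment could change leak or native channels as well as CFTR, so we cannot assume that background cancels between groups. It does cancel within each monolayer when we measure an acute step, provided it stays steady over those minutes. To mimic rescue, another pathway would have to rise with forskolin, rise with ivacaftor and fall with CFTRInh-172. Fischer rat thyroid cells have very little native cAMP-activated conductance, so that is unlikely. A leak would mainly shift the baseline.

Next we ask whether five times the apical CFTR gives five times the signal. The basolateral membrane lies in series and compresses larger responses more, so this error does not cancel in the ratio. For illustration, if single-agent CFTR conductance were 2% of basolateral conductance, we would see 5 × 1.02/1.10, or about 4.6-fold. Halving the ratio would require the combination's apical conductance to exceed the basolateral conductance, which is unlikely with modest rescue of a nonsense allele.

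We therefore expect vehicle-treated monolayers to stay essentially flat through all three additions. With either compound alone, forskolin should give a small rise, ivacaftor a further rise as it increases channel opening, and CFTRInh-172 a fall back towards the starting level. The combination should show the same sequence with steps roughly five times larger. For vehicle, SRI-37240, G418 and both, corresponding steps should scale at about 0:1:1:5. The information given does not fix how the rise divides between forskolin and ivacaftor, but the inhibitor's drop should roughly equal their sum.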